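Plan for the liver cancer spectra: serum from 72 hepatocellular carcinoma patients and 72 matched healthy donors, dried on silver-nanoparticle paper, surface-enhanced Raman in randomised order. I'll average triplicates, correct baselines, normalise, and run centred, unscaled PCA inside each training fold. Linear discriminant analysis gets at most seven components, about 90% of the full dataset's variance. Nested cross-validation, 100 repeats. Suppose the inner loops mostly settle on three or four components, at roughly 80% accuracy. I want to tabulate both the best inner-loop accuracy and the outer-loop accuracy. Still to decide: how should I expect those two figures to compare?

Let's start with what each number measures. The inner figure is the best of up to seven accuracy estimates, so we have picked it partly for good luck. The outer figure tests that choice on people who played no part in making it. Because we average triplicates first and refit PCA within each training fold, we have no meaningful leak between the two.

How much luck can we harvest? With 144 people and 80% accuracy, the sampling error is roughly three percentage points. But our candidate models share the same subjects and the same leading components, so their errors largely move together. Choosing the best should gain us only about one or two points. Pulling the other way, inner models train on fewer people than outer models, which costs them a little accuracy, though not much with only three or four predictors.

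We should also ask whether the cap of seven stops the classifier while it is still improving, since variance need not track diagnosis. If that were happening, we would expect the selections to pile up at six or seven. They settle at three or four, so the cap is rarely binding. A useful later component remains possible, but nothing here points to one, and omitting it would affect both figures alike. Setting the cap from the full dataset's variance used no labels, so any leakage from that is negligible.

We should therefore expect close agreement, with the best inner accuracy slightly higher on average: about 80% inside and roughly 78 to 80% outside. Individual repeats can tie or reverse that order. We can tabulate both, labelling the inner figure as the tuning score and reporting the outer figure as our performance estimate. The spread over 100 repeats shows sensitivity to the splits, so we shouldn't present it as a confidence interval for new patients.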